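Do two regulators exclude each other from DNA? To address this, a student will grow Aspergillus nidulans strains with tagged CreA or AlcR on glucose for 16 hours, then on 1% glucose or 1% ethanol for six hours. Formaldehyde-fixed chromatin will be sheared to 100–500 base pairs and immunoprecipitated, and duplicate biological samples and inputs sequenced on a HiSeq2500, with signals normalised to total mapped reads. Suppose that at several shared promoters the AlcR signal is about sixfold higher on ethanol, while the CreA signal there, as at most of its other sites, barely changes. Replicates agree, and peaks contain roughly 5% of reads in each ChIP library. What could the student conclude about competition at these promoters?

If AlcR occupied these promoters by displacing CreA, its sixfold rise on ethanol should be accompanied by a fall in CreA at the same sites. No such fall is seen.

Could scaling to total mapped reads have hidden one? That would be a risk if peaks made up much of each library, because a general loss of binding could then be scaled away. Here about 95% of reads are background in every library, providing a stable baseline, and a large general loss of CreA would have reduced the share of reads in peaks. CreA also behaves the same at the shared promoters as at its other sites, a comparison that no scaling factor affects. Agreement between replicates makes a chance library artefact unlikely.

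The student can conclude that AlcR binding rises without detectable CreA displacement, which argues against competitive exclusion as the switch at these promoters. Because ChIP averages over many nuclei, this does not establish simultaneous binding to one DNA molecule, but AlcR recruitment evidently does not require overall CreA occupancy to fall.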